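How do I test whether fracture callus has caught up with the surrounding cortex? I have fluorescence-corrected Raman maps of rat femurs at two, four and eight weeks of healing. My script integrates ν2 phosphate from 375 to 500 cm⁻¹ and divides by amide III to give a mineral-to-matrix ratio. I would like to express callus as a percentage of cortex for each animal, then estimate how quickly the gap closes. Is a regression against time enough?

Regressing those ratios would make young callus look too mature and could understate how fast it catches up. Your integral includes an organic-matrix shoulder near 393 cm⁻¹, which inflates the ratio proportionally most where mineral is scarce. Starting the baseline on that shoulder, at 380–410 cm⁻¹, would cut away real phosphate instead.

Recalculate the areas first. Remove any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹. Fit your mean spectrum over 375–500 cm⁻¹ with five non-negative Gaussians: an organic one confined to 388–397 cm⁻¹, and four phosphate ones started at 420, 430, 450 and 460 cm⁻¹. Keep those four too narrow to swallow the shoulder. Then fit every pixel with centres and widths held near the mean values.

Add only the four phosphate areas, each 1.0645 × height × full width at half maximum, and divide by amide III. Once the residuals at 380–410 cm⁻¹ are featureless and the sums survive changes in starting values, calculate each rat's percentage and model the time course.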